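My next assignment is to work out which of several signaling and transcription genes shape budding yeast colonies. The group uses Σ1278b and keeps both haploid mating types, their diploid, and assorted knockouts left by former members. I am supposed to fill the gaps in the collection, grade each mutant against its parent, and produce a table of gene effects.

Before reusing anything, I need to know which parent it came from. A matched control shares a knockout's background mutations, but cannot tell me whether they amplify the deletion.

The specific concern is MLY40α. Unlike its nominal counterpart MLY41a, it contains the RIM15 nonsense allele 1216G>T. I would miss that by eye, because the parent stays nearly as wrinkled. Add tpk2Δ or mga1Δ, each mild alone, and much of the architecture disappears.

So I will sequence RIMM15's locus, RIM15, in our parents and search any genome data for other stops and frameshifts. New deletions will go into a confirmed RIM15⁺ strain. Inherited knockouts with the stop will be relabeled as double mutants and rebuilt.

My table also needs matching lineage, ploidy and mating type. In the MLY strains, diploids are mostly smooth, and MATα has a small disadvantage in complexity that persists with good RIM15.

I should not assume that every MATα stock is affected, or that every deletion interacts. The support is qualitative and covers those two genes. For the others, I can restore RIM15 and see whether the phenotype weakens.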